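Two molecules that migrate together look like one, usually the one you hoped for. On leaf immunoblots, a band near 50 kDa that disappears with reductant suggests your protein is disulfide-bonded to a partner. It may instead be background, probably on Rubisco, which also fades with reductant for unknown reasons. A control that removes both candidates cannot choose between them.

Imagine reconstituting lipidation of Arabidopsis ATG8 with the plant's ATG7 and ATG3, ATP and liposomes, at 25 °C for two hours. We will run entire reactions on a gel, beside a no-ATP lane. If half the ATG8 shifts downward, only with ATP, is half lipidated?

Again we have one position, and one switch that could turn off several occupants. Withholding ATP is our version of adding reductant. The reasoning carries over, though the chemistry differs: half may be an overestimate, making feeble enzymes look efficient.

For the mammalian relative LC3B, ATG7 and ATP create a soluble AMPylated intermediate that can co-migrate with the lipidated protein. Whether plant ATG8 does likewise needs testing. Add a reaction lacking ATG3, where the intermediate can form but the conjugate cannot. Pellet the liposomes at around 180,000 × g for 30 minutes and load equal proportions of each fraction. Then report the ATG3-dependent fast band in the pellet as a share of all the ATG8.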